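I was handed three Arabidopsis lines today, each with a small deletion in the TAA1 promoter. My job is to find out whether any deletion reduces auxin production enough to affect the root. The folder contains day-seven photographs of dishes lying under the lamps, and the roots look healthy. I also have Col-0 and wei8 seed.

Those photographs can't settle it, since even wei8 looks nearly normal grown that way. Adding darkness while leaving the dishes flat would mainly shorten its roots. I need the plates vertical throughout three dark days and then four days of continuous light, when wei8 should lose direction and show meristem degeneration.

I'll put both controls on every plate, then score root direction and stained tips. The evidence is mostly one laboratory's images, so I'll only trust a normal-looking deletion line if the wei8 beside it is plainly defective.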